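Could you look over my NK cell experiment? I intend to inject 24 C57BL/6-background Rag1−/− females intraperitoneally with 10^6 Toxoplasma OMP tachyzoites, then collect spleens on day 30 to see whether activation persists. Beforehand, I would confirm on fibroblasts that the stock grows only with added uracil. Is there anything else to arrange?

A blank culture arises because that medium cannot support the parasite, and a mouse is a different environment. In your Rag1−/− animals, this dose of OMP will multiply without reverting and kill in two to three weeks, before your harvest.

To keep day 30, choose another strain or a lower dose and try it first in about four knockouts and four wild-type mice. Follow them through day 30 with humane endpoints, counting and reculturing peritoneal parasites from any that fall ill. Inject the 24 only once a pilot group stays healthy throughout.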